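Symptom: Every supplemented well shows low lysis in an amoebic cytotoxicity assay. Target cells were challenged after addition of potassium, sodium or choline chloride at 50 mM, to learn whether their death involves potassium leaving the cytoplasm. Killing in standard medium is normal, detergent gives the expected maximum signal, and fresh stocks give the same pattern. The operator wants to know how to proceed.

Run a dilution series of every salt and compare the concentrations that give half-maximal protection (IC50). The stocks are probably fine. Sodium and choline can both suppress amoebic killing at 50 mM, leaving little room for potassium to outperform them.

Cover roughly 1.5 to 50 mM added cation in twofold increments, and add a potassium sulfate series, remembering that each mole supplies two of potassium. Dose just before challenge and read about an hour later. Correct each value with a matching amoeba-free well, discard harmful doses, and call unsupplemented killing 100%.

Fit killing = B + (100 − B)/(1 + (c/IC50)^h), with added cation c, floor B and slope h. Protection is selective if the control IC50s reliably exceed that of KCl and the sulfate behaves like KCl. If the confidence intervals on the ratios include one, selectivity remains unproven.

Do not drop either control, since the stronger one varies with cell type. Few systems have been characterized, so check yours directly. Before attributing a shift to the host, confirm it by silencing host channels.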